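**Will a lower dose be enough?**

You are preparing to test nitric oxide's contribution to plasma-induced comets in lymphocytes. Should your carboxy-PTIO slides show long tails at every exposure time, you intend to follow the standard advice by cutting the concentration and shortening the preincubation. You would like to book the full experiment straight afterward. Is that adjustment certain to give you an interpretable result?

Comet scores count reagent damage along with plasma damage. Carboxy-PTIO protects naked DNA, yet leaves embedded human lymphocytes near 60% damage, plasma or no plasma (1 mM stock in distilled water, 30 minutes, 37 °C). Laboratories' results vary, with some other systems showing no harm or a benefit.

Milder treatment is the first thing to try, but it may fail. Check unexposed, scavenger-only cells under exactly the new conditions, and confirm that plasmid is still protected. If the control is clean, interpret protection normally. Otherwise, report nitric oxide's cellular role as undetermined.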